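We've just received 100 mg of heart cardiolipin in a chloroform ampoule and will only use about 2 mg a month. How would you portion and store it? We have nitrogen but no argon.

I'd split it in one sitting into about ten 10 mg portions, keep them in chloroform under nitrogen at −20 °C, and divide one portion at a time into five 2 mg working vials. That way each month's supply is opened fresh and the reserve stays undisturbed. Nitrogen is perfectly adequate, though it escapes more readily than argon, so cap promptly.

Let the ampoule reach room temperature before opening it in the hood. Check the stated concentration: at 25 mg/mL, 10 mg is 400 µL, and at 10 mg/mL it is 1 mL. Transfer with a glass syringe into small amber glass vials with PTFE-lined caps, avoiding plastic tips and tubes because chloroform extracts additives from them. Dilute the working portions to about 5 mg/mL with fresh, ethanol-stabilized chloroform so that slight evaporation matters less. Flush each headspace gently for around ten seconds, cap tightly, and store upright in the dark. If someone nearby is equipped to seal solvent-filled ampoules safely, those are better still for the reserve.

Oxidation is the main limit, because heart cardiolipin is rich in linoleoyl chains. Your 100 mg represents about four years of use, and I wouldn't assume it stays good much beyond a year without checking. If your experiments tolerate an antioxidant, add BHT at about 0.1 mol% relative to lipid, but leave it out for peroxidation or cytochrome c peroxidase work. Avoid storing dried films, which oxidize readily if any air gets in. Sharing half with another lab is also reasonable.

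On the day you open it, record a UV spectrum of a little lipid dried and redissolved in ethanol. Repeat at the same concentration whenever you start a reserve vial, and replace the stock if absorbance near 234 nm has clearly risen or TLC shows streaking or extra spots. Weigh each filled vial too, so you can spot evaporation and top up with chloroform before use, always warming it before uncapping to keep condensation out.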